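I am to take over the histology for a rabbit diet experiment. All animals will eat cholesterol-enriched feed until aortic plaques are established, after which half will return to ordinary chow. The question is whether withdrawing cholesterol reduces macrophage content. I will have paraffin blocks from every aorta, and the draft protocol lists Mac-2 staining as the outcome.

Most people would threshold the Mac-2 signal and compare the diets. I can't interpret that alone, because many RAM11-positive cells in rabbit plaques lack Mac-2, particularly in advanced lesions, and cholesterol withdrawal shrinks that negative population. The chow group could lose many RAM11-positive cells while its Mac-2 signal barely moved.

I therefore need RAM11, the rabbit counterpart to a CD68 stain, on the same sections as Mac-2. I will add a nuclear dye, run matched IgG controls and count across each entire plaque. Every rabbit gets two results: its RAM11 content, and its double-positive count divided by its RAM11-positive count. I will compare the diets on each.

I will also examine overlap with smooth muscle actin. Finding none won't prove that every counted cell is a macrophage, because smooth muscle cells can lose actin, and establishing origin would take lineage tracing. I am changing the protocol's outcome to RAM11 content, with the Mac-2-positive fraction reported beside it.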